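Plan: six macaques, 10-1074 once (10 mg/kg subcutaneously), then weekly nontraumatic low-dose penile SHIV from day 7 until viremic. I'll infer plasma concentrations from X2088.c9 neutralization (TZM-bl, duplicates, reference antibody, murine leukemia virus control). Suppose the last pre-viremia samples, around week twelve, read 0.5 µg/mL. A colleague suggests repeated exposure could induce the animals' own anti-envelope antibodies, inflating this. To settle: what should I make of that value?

The assay measures total neutralizing activity against X2088.c9, so the animals' own antibodies would count as 10-1074 if they neutralized that virus. The murine leukemia virus control would not reveal this, since it detects only nonspecific inhibition. The question is whether such antibodies could plausibly supply much of the signal.

X2088.c9 is very sensitive to 10-1074, with half-maximal inhibition at roughly several nanograms per millilitre, so 0.5 µg/mL corresponds to a plasma titre on the order of 1:100. A twofold inflation would require an endogenous titre of around 1:50 against a heterologous, otherwise fairly resistant virus. Small inocula on intact mucosa provide very little antigen without productive infection. Even established SHIV infection usually takes weeks to months to elicit neutralization of the infecting strain, and breadth comes later, if at all. A meaningful contribution before viremia is therefore very unlikely.

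The value also fits ordinary clearance. Falling from a rough early level of 100 µg/mL to 0.5 takes between seven and eight half-lives, which over eleven weeks implies a half-life of about ten days. That is reasonable for a human antibody in macaques, so no additional activity is needed to explain it.

Timing matters somewhat more. Infection generally precedes detectable viremia by a week or two, so the last negative sample may postdate the infecting challenge. A one-week offset would make the concentration at challenge roughly 1.6 times higher, which refines the estimate without changing its scale.

The 0.5 µg/mL should be accepted as a sound estimate of residual active 10-1074 near breakthrough, and the colleague's suggestion warrants no correction or redesign. It is best reported alongside each animal's value at the likely infecting challenge, as the level around which protection failed in this model, since reliable protection would require more.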